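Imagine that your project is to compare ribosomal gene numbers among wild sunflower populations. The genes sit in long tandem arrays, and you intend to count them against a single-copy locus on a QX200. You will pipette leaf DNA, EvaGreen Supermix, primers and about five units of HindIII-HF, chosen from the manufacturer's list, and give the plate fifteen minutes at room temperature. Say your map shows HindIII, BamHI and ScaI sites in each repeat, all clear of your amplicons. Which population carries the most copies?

A droplet holding five genes on one stretch of DNA is scored as one positive, just like a droplet holding a single gene. So your answer depends on whether the enzyme has separated those genes before you make droplets.

On this plate, it will have done very little. HindIII-HF leaves genomic DNA mostly unbroken after fifteen minutes in that supermix at room temperature. Reaching for BamHI-HF gets you the same outcome. Your sunflowers would probably seem to have fewer genes than they do.

You may be thinking that the enzyme has gone off. Yet give HindIII-HF its own buffer and it cuts that very DNA. The reaction conditions are at fault. My own hunch is that the mix suits some enzymes poorly enough that a cool bench all but stops them. What matters for you is that ScaI-HF cuts in the same mix on the same bench.

So here is the habit I want you to form, even with a recommended enzyme. Make a mock reaction with around 140 nanograms of DNA in 22 microliters of 1× mix. Use your real enzyme dose, your real waiting time and your real temperature. Load it on agarose with two companions, untreated DNA and DNA digested in the enzyme's own buffer. Then ask which companion it resembles. A smear like the digest means go ahead. A heavy band near the top means pick another enzyme and run another gel. Do this again whenever you change the enzyme or the mix.

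Could you simply warm the plate? Both failing enzymes do cut in the mix given fifteen minutes at 37 degrees, although the digest may be partial and the warming may alter the readout. Keep that for when your map leaves you no choice.

Our map gives us a choice. We take ScaI-HF, at 5.5 units per 22 microliters for fifteen minutes at room temperature, see the smear, check the ddPCR with blanks and a new standard, and then compare the populations.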